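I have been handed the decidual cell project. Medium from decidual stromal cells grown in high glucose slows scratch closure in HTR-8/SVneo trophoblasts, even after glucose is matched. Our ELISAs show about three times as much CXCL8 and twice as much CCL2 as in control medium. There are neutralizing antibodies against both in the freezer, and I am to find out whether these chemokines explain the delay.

My instinct is to saturate, but trophoblasts appear to need some of both chemokines. Stripping them out could keep closure slow and hide a rescue, so I should remove only the excess. I'll run scratches with 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL of each antibody, alone and combined, in treated and control medium, with matched isotypes. I want the lowest dose that brings closure near the isotype control level without slowing control wells. The baseline requirement is only inferred, so I'll also add graded recombinant chemokines to control medium.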